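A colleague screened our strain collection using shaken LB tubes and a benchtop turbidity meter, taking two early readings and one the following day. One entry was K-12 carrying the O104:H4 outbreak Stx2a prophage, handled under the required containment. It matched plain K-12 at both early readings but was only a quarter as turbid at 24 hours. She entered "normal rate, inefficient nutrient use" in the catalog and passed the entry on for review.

Fill in the missing hours before accepting this entry. Repeat the tubes with readings through 24 hours, closely spaced around the onset of stationary phase, and calculate 1 − final/peak from blanked values within the meter's linear range. Three readings cannot distinguish a culture that stopped early from one that grew and then lysed.

Lysis is the likelier explanation. With this prophage or a close relative, K-12 can grow normally in untreated LB and then sink to around 10-30% of the parent's final density. The evidence is narrow and aeration may matter, so the tubes need their own curve. Nor is this a rule for every Stx2a entry, as uninduced 933W lysogens can yield no detectable phage.

Next, compare the exponential starter and final whole culture by qPCR. Subtract the chromosomal Ct from the phage Ct in each, then subtract the starter's difference from the final one to get ΔΔCt. A large 2^(−ΔΔCt) with falling turbidity supports prophage induction. Check survivors for the prophage by colony PCR. Any nutritional claim needs the same measurements in each minimal medium, showing defects that do not track phage copies.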